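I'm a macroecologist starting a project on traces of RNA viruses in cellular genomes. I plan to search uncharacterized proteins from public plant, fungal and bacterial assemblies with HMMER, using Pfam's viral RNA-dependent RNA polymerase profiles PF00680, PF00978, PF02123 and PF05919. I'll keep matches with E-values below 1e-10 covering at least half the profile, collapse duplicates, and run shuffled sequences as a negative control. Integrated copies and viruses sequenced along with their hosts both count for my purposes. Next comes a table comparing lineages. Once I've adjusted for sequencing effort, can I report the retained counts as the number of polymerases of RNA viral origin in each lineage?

Contamination and integration would normally be my first worries, but both count here, including mitovirus sequences in plant mitochondrial DNA. Chance matches should be rare at this threshold and coverage. Divergent viruses will be missed, which limits the claim to detectable polymerases without making the retained hits wrong.

What do the genomes themselves produce that could match? Reverse transcriptases share the polymerase palm and related catalytic motifs with viral RNA polymerases. Plants and fungi carry retrotransposons, while bacteria carry group II introns, retrons and other reverse transcriptases, many annotated only as uncharacterized proteins. Some could match these profiles through real homology. The E-value and coverage filters should remove most, but I would not trust them to remove all, since the shared core is long and the pool is enormous.

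Retroelements also keep copying themselves and diverging, to very different extents in different lineages. Collapsing duplicates will leave the older copies, and adjusting for sequencing effort will not remove a biological difference in their abundance. Even a small error rate could therefore resemble an ecological pattern, especially in bacteria, where I expect few true hits. Shuffling destroys the shared motifs, so that control would look clean regardless.

I would not report the counts as viral yet. I am confident that the control misses this risk, though unsure how many hits are affected. First, search every retained protein against all of Pfam, including reverse transcriptase profiles such as PF00078, and keep those whose matching region clearly favours a viral RNA polymerase. Second, place representatives of the surviving clusters in a tree with both viral polymerases and reverse transcriptases, setting ambiguous clusters aside. Then report the remainder as detected polymerases of probable RNA viral origin.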